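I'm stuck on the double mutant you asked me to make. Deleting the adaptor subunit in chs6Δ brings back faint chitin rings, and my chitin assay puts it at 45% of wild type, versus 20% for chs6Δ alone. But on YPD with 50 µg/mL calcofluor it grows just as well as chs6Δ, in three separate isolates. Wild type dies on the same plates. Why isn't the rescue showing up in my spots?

Your rescue is probably real, but too weak to cause sensitivity on YPD at 50 µg/mL. Calcofluor killing behaves like a threshold, so cells with 45% of wild type chitin can grow as well as those with 20%. Three matching isolates and a dead wild type make bad clones or dead dye unlikely.

1. Change the medium first. Try synthetic complete with 50 µg/mL, where cells may make enough extra chitin to cross that threshold. Add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, to 900 mL of cooled molten agar before the dye, which otherwise precipitates. Spot wild type, chs6Δ, chs3Δ and the adaptor single mutant alongside. Backgrounds differ, so pilot for the lowest dose where the double falters and chs6Δ still grows. Avoid raising the dose on YPD, since 100 µg/mL can inhibit trafficking mutants that have no extra chitin.

2. Make the readout more sensitive, since heavy spots and long incubations hide partial inhibition. Spot fivefold dilutions of log phase cells from OD600 0.1, and photograph at 24, 36, 48 and 72 hours against the same buffered medium without dye.

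3. If they still don't separate, check that the extra chitin comes from Chs3 by deleting CHS3 in the double. The rings and the increase should both disappear. Running chs6Δ apl2Δ (strong rescue), chs6Δ apl6Δ (weak rescue) and chs6Δ apl1Δ (no rescue, so it should grow) alongside will also show how much rescue your plates can detect.

If the spots stay flat, use the chitin assay and blind ring counts as your readout, ideally with Chs3-GFP at the bud neck. Those can establish partial rescue without a growth phenotype.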